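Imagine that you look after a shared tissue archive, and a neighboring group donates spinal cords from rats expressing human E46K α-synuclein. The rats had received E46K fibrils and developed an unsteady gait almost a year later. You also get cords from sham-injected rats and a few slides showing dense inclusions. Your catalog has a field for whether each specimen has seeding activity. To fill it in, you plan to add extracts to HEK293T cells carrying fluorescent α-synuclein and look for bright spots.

Now, which α-synuclein goes into those cells? You will want to say E46K, because everything else in the story is E46K. But you could end up labeling a whole shelf of active tissue as inactive.

Think about what the reporter has to do. It must take on the seed's fold, and matching the sequence helps with that. It probably also has to win a race. A neuron can collect aggregates for a year, whereas your cultured cell splits its contents in two every day. A slow aggregate may simply be diluted out. That long wait for symptoms is a hint of slowness, although a low dose of seeds could also explain it.

So your leading candidate is full-length α-synuclein–YFP with two mutations, E46K for fit and A53T for speed. It is the reporter to use for the equivalent mouse brains. The evidence is thin, the race is a hypothesis, and a different host can change what works, so for rat cord you run a pilot.

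Plate the double mutant alongside E46K, A53T and wild-type reporters. Give each one extract from cords with proven inclusions and extract from sham cords. Do not substitute test-tube fibrils, which can light up lines that tissue leaves dark. Wait about four days, total the aggregate fluorescence, and divide by the cell count. Judge every line against its own sham value, since baselines vary severalfold, and screen the archive with the line that gives the cleanest separation.

Before you enter a negative, stain for phosphorylated α-synuclein and blot for insoluble total protein using an α-synuclein antibody. If aggregates are there, doubt your reporter. Before you enter a positive, multiply the injected mass by the fraction of the specimen in the well and divide by well volume. That generous estimate of leftover inoculum should sit well below the lowest concentration you can detect in a fibril titration.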